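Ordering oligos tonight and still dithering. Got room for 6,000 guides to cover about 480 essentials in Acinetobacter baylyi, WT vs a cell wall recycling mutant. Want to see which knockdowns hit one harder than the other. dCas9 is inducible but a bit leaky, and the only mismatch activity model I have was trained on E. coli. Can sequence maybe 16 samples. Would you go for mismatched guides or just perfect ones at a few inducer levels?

I'd go for mismatched guides, with perfect ones included, at one saturating inducer level. That puts a range of knockdowns in every flask and saves your samples for replication. Leaky dCas9 also favours this design, because strong guides can be lost before the experiment starts while attenuated ones survive.

The E. coli model should transfer well enough to rank guides, since mismatch effects largely reflect dCas9 binding, though individual predictions will be rough.

For tonight's order:

- Use 12 guides per gene, with two perfect spacers and five single-mismatch variants of each. That makes 5,760, leaving 240 non-targeting controls.
- Target the non-template strand early in the gene, and spread variants from near zero to roughly 80% predicted activity, with about three per gene at the weak end.
- Check the final variants for off-targets and cloning sites, since a mismatch can create either.

For sequencing, two strains with three replicates at the start and after about ten induced doublings take 12 samples. Spend the other four on two replicates per strain at about five doublings, which resolves fast dropouts. Keep at least 500 cells per guide, or three million, at every transfer, and minimize outgrowth before induction. Freeze plasmid or donor pool DNA and uninduced endpoint pellets in case you need to trace losses.

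Calculate fitness per doubling for each strain and compare the area between each gene's curves. Area can miss very sensitive genes, where all but the weakest guides hit the floor in both strains, so also compare fitted fitness at zero predicted activity. Leave that intercept free, since such guides can still repress. Report hits from either score, checking that several weak guides agree for intercept hits. If the predictions prove poor, plot mutant against wild-type fitness guide by guide, which needs no model. Interpret hits by operon because knockdown is polar.

Perfect guides at several inducer levels would be better if you already knew that induction was graded, uniform across cells and equal in both strains, which an envelope mutant makes less certain. In that case, I'd use four or five guides per gene, with a starting sample and three doses in duplicate per strain. Without that evidence, order the mismatches and keep inducer titration for validating hits.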